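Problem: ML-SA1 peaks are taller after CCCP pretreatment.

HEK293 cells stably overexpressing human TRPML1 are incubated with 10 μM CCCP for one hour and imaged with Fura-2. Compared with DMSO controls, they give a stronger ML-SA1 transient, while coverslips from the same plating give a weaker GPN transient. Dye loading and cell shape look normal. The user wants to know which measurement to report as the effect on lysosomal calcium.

Likely cause: Both measurements can be right. Mitochondrial ROS cause a lasting increase in TRPML1 open probability. The resulting leak reduces the pool available to GPN, which acts independently of the channel. Agonist-driven flux depends on gating multiplied by driving force and channel number, so it can increase from a partly depleted lysosome. High expression does not prevent this, and discarding either result would lose the evidence for tonic activity.

What to do: Verify that the probes were applied to separate coverslips in Ca²⁺-free medium with 1 mM EGTA, and that ML-SA1 was below saturation. For each, compute (CCCP peak − its baseline)/(DMSO peak − its baseline). Report the two values together. GPN under one and ML-SA1 over one suggest sensitized channels with an ongoing leak.

How to confirm: Patch whole endolysosomes and look for elevated basal current. Adding 5 mM N-acetylcysteine during pretreatment, or substituting zebrafish TRPML1.1, should largely abolish that elevation.

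Limits: Those controls are less certain for imaging peaks. Neither probe measures luminal calcium directly, and the ER may contribute to GPN signals.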